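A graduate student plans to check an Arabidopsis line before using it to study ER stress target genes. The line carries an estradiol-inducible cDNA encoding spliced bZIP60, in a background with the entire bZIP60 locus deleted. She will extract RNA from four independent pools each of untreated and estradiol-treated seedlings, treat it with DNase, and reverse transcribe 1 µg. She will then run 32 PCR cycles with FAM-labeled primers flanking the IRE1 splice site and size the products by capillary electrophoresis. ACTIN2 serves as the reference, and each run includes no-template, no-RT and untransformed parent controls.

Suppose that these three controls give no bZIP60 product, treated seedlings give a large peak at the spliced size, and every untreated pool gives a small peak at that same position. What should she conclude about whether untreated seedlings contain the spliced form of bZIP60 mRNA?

The most useful fact here is the genotype. In a wild-type plant, bZIP60 RNA comes in two forms that differ by a short intron, and a small spliced peak beside a large unspliced one needs careful interpretation. The two products compete during PCR and can pair with each other. In this line, however, the whole locus is deleted and the transgene already lacks the intron. There is no unspliced template to be misread, miscopied or processed by IRE1.

What else could put a peak at that position? Transgene DNA is the obvious candidate, because a cDNA construct gives exactly the same product as its spliced transcript. Size cannot distinguish them, but the samples were treated with DNase and the no-RT controls are blank, so the signal depends on RNA. Contaminated reagents should have shown up in the no-template control. A related gene amplified by accident should have appeared in the untransformed parent, which also argues against general contamination during extraction. Occasional carryover from a treated sample is a poor explanation for a peak in all four untreated pools and none of the controls.

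Next, consider what a small peak can tell us. Thirty-two cycles can reveal a scarce transcript, and the treated reactions may be approaching a plateau, so the ratio of peak heights is not a reliable fold induction. ACTIN2 does not correct that. Pooling also means that a little RNA in every seedling would look the same as more RNA in a few seedlings or tissues. These points limit what she can say about amount and location, but neither can produce a transcript that is absent.

There is also a simple mechanism available. Estradiol-inducible promoters often allow some transcription without inducer, and any full transcript from this construct has the spliced sequence from the moment it is made. Its presence therefore says nothing about ER stress or IRE1 activity, and it does not establish that enough protein is made to activate target genes.

She can conclude with high confidence that the untreated seedlings contain a low level of spliced-form bZIP60 mRNA, most likely from leaky expression of the transgene. They represent a low-expression condition and should not be described as a null.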